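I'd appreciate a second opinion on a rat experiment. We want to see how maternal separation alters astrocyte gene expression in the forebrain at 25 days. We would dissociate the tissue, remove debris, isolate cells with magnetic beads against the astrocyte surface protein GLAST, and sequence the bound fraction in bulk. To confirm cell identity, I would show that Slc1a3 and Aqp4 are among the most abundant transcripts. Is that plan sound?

It needs a purity check, because abundant astrocyte transcripts identify only the dominant cell type. In myelinating mouse forebrain, selection with ACSA-2 astrocyte beads can leave a substantial minority of cells positive for the oligodendroglial marker O4. The evidence is limited and the cause unknown, so with rats and GLAST beads this is only a possibility. It is worth testing because unequal carry-over could imitate an effect of separation.

Stain trial eluates from separated and control pups for your astrocyte marker and O4, adding a viability dye and a cell-permeant nuclear dye. Count O4 on live, nucleated singlets. If the staining is chiefly debris or doublets, improve the cleanup.

To remove intact positive cells, block Fc receptors, apply rat-reactive anti-O4 beads, and take the column flow-through into GLAST selection. Try this on half a suspension, comparing astrocyte recovery and the Mag-to-Aqp4 ratio by qPCR with the other half.

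Keep your plan if O4-positive cells are rare in both groups. Deplete if they are common or unequal, and move to fluorescence sorting if recovery suffers or Mag does not fall.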